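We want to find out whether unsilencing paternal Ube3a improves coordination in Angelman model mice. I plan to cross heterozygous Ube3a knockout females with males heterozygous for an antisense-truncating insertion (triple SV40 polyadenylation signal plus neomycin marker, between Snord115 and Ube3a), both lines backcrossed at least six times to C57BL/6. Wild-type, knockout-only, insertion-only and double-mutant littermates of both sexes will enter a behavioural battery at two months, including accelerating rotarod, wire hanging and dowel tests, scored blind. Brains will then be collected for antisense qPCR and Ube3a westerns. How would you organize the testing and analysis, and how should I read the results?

Your design can answer the question. Make double mutants versus knockout-only littermates the primary comparison. Better coordination in the doubles, together with reduced antisense RNA and increased Ube3a protein, would mean that unsilencing the paternal allele improves motor function.

Each genotype should make up about a quarter of the pups. As a rough starting point, aim for 15 to 20 per genotype, balanced by sex and drawn from many litters. Keep the test order fixed, such as dowel, wire hang and then rotarod over several days, with rest between tests. Mix genotypes within sessions, test at a consistent time and record body weight.

Name rotarod latency as the primary outcome beforehand. Fit a mixed model with knockout, insertion, their interaction, sex and trial, with mouse and litter as random effects. Treat wire and dowel trials that reach the cutoff as censored. Place the qPCR assay downstream of the insertion.

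Could the neomycin cassette itself improve coordination? To mimic rescue, it would have to raise performance substantially, and a general effect of that kind would appear in your insertion-only mice, which carry the same paternal cassette. The interaction term tests for benefit beyond that. A cassette effect that helped only knockouts, yet had nothing to do with their restored Ube3a, is far-fetched. Any help the cassette gives in stopping the antisense transcript is simply part of the unsilencing. You don't need another line.

When reading the results, first confirm that knockout-only mice perform worse than wild types. Doubles that approach wild-type performance indicate near-complete rescue, while intermediate scores indicate partial rescue, which would fit partial protein restoration. Restored protein without improvement suggests that the amount was insufficient for that task, provided the confidence interval excludes a useful benefit. If protein doesn't rise, the insertion failed to unsilence the allele enough to test the idea.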